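A microbiologist would naturally assume that a Staphylococcus aureus CC398 isolate lacking the standard livestock DNA markers belongs to a human lineage. Those markers, however, identify the livestock lineage common in Europe and North America. China has a separate animal lineage without them, which is therefore misclassified as human. In general, a negative test excludes only the variety that the test recognises.

Consider a worked case from plankton ecology.

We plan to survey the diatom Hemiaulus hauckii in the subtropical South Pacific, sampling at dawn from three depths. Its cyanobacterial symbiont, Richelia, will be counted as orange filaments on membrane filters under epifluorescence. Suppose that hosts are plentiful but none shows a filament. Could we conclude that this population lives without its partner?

Here too, one marker stands for a whole group, and members without it will be misfiled. Orange fluorescence corresponds to the DNA markers, and "symbiont-free" to "human". Any error would understate the partnership.

The conclusion would be premature. In North Pacific blooms near 30°N, Richelia in this host can fluoresce only red and vanish on filters, even when over 99% of cells carry it. Whether southern populations do likewise needs checking.

Take a gentle net tow, count live hosts on glass, then crush them slightly and disperse their contents. With optics that pass red, score filaments of either colour that end in a heterocyst, the specialised nitrogen-fixing cell. Finding them would overturn the zero. In that case, estimate abundance as mean heterocysts per host scored multiplied by hosts per litre from the filters.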